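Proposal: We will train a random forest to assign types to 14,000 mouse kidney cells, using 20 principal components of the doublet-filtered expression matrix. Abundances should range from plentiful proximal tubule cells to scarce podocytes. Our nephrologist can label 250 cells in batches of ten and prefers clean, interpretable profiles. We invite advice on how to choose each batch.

Review: The wish for clean examples could lead you to use one score both to find informative cases and to exclude faulty ones. Aiming partway up such a score probably sacrifices the most instructive cases along with the variety that a blind draw supplies. Here the score would be classifier uncertainty, and the casualties might be podocytes and difficult tubule boundaries, leaving a weaker classifier for the same effort.

In particular, do not settle on cells near the 75th entropy percentile. On doublet-filtered data, that apparent compromise performs worse than random selection. Keep artifact removal as its own step. Start with about 20 cells chosen by marker expression across the expected types, then label the ten with the highest entropy, retrain, and repeat. Your nephrologist can reject any suspicious profile individually.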